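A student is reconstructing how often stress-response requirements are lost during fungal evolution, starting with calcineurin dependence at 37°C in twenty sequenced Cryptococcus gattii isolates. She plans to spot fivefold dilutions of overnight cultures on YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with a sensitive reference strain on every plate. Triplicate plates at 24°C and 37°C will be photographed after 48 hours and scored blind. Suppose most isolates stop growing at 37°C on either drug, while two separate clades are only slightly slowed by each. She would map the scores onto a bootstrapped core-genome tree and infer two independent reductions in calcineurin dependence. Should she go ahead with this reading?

Growth on these plates depends on how much calcineurin activity remains under the drug, as well as how much the cell needs. It is worth asking whether an isolate that still fully required calcineurin could give the same spots.

Using two drugs deals with one such route. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, so a defect in one binding protein would not explain tolerance of both. The sensitive reference shows that the drugs are active in each plate, and the vehicle and 24°C plates separate ordinary heat sensitivity and general toxicity from the effect of interest.

Those controls do not show that calcineurin is adequately inhibited inside the tolerant isolates. Both drugs are large, hydrophobic molecules that must enter the cell, so lower uptake or stronger efflux could blunt them together. More abundant calcineurin, or a change in the overlapping region where both drug complexes bind, could do likewise. At one dose of each, slight slowing is just what partial inhibition of a still-essential enzyme would look like. Such traits are heritable and would cluster in clades, so even a well-supported tree cannot distinguish them from reduced dependence. Higher doses might help, but solubility and off-target effects would leave continued growth ambiguous.

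I am fairly confident that the proposed reading risks mistaking drug tolerance for loss of a requirement, although the plates cannot say which is true. She should report reduced inhibitor sensitivity in two clades and add one test before claiming more: delete CNA1 or CNB1 in a representative of each clade and a sensitive relative, recover the mutants at 24°C, and compare them with complemented strains at 37°C. If the deletions from both clades grow while the relative's fails, her inference is well supported. If they all fail, the requirement has been retained.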